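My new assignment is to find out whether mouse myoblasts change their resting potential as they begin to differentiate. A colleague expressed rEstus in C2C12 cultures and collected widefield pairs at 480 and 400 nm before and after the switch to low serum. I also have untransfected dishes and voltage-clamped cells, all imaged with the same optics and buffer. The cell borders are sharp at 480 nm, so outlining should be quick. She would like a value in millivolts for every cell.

A quick whole-cell average could report a change in sensor trafficking as a change in voltage. Sharp borders at 480 nm do not rule out internal pools that light up at 400 nm. Those pools depress the ratio and make cells seem too depolarized, and differentiation might alter their size enough to conceal a real hyperpolarization. Subtracting the untransfected dishes would leave that signal untouched, since they never made sensor.

I therefore need membrane pixels. After skipping the first second of light, I will follow each border at 480 nm with a rim-width ribbon, then trim wherever localization is poor or the 400 nm view shows an adjoining spot. That single ribbon supplies both means for R = (F480 − background480)/(F400 − background400). I will fit a sigmoid to clamped cells measured likewise and invert it, avoiding the plateaus.

I know of only qualitative support, from HEK293T cells, so I should inspect both channels at both stages. If thickening a ribbon pulls R down, I will thin it.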